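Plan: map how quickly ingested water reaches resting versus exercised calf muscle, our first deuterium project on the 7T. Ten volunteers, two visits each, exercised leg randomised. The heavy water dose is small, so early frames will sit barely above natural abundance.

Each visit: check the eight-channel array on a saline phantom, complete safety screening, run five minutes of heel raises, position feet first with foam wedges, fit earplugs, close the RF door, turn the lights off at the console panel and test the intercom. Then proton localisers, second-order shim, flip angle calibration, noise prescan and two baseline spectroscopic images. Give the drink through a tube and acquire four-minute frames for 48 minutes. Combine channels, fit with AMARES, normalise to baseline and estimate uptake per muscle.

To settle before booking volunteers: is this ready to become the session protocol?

The comparison depends on the two legs still differing when labelled water reaches them. Positioning, localisers, shimming, calibration and two baselines put roughly 20 to 30 minutes between the heel raises and the drink, and gut absorption adds several more. Most of the extra blood flow after brief exercise fades within minutes. You could therefore compare two nearly rested legs and wrongly conclude that exercise makes little difference.

The weak signal raises a separate concern. Deuterium resonates near 46 MHz at 7T, so a room that is quiet for protons near 300 MHz may carry interference nobody has noticed. Lighting drivers and dimmers can emit there, and switching off at a panel may change their behaviour without removing power. Your phantom check precedes the door, lighting and intercom steps, so it may sample different conditions. The noise prescan comes afterwards, but ordinarily just supplies channel weights without flagging interference. Any contamination of the baseline would then affect every normalised frame.

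Other worries seem less serious. Saline contains natural deuterium, so it is a suitable phantom. Baseline normalisation largely cancels fixed coil sensitivity differences, provided the legs stay put. Gastric emptying varies between visits, but both legs share the same arterial input, and four-minute frames should resolve a rise lasting tens of minutes.

I would make two changes before booking. First, move the exercise to after the baselines, using a single-leg pedal in the bore with the calves secured, and repeat short bouts between frames after the drink so that flow stays raised during absorption. Second, record deuterium noise and phantom spectra with the room exactly as it will be during scanning, comparing lights on, off at the panel and electrically isolated, then adopt the quietest workable state. I am fairly confident that the present timing risks hiding your effect. Interference is much less certain, but it is cheap to exclude at a frequency you have never used.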